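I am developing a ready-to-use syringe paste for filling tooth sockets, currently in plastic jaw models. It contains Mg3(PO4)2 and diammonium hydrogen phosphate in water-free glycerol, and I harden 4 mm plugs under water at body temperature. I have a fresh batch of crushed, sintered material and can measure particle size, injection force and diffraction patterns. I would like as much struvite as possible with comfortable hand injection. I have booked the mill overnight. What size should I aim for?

Aim for about 13 µm, and add fines only if handling requires them. An entirely fine powder can leave almost no struvite, yielding the monohydrate dittmarite instead. Access to water apparently matters more than surface area, even in little plugs.

1. Sieve below 355 µm, dry-mill for roughly an hour, and verify the median by laser diffraction in isopropanol.
2. For easier injection, substitute about a quarter with 3–4 µm powder. Expect this mixture to flow better than either grade alone.
3. Fix the salt at 20% of powder mass and the loading at 2.95 g/mL. Compare plateau forces in your syringe and accept the smallest workable addition.
4. Obtain Rietveld weight fractions on days three and seven, and divide each by its molar mass. Conversion is P/(P + 3R), where P sums the moles of struvite, dittmarite and newberyite, and R is moles of remaining Mg3(PO4)2. This removes dilution by bound water. Expect milling mainly to change the hydrate.
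5. Repeat after storage, because force can rise severalfold within weeks.

This guidance rests on one recipe, so confirm it in yours.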